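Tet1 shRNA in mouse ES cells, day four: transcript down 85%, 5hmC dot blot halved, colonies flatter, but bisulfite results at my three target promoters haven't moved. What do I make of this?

Your knockdown looks real, and unchanged bisulfite results are quite compatible with it. My first bet is the assay: standard bisulfite reads both 5mC and 5hmC as methylated, so a promoter could lose 5hmC and gain 5mC without the total moving.

There are four explanations to consider, and your starting methylation levels help separate them.

1. The change is hidden. This fits best if the promoters already show appreciable methylation in controls. Test your leftover DNA by glucosylation and MspI/HpaII digestion followed by qPCR, which separates the two marks at CCGG sites. Use hMeDIP-qPCR if there are no suitable sites, or oxidative bisulfite with deep amplicon sequencing for base resolution.
2. The change is still too small. Methylation gains after Tet1 depletion are often modest, and Tet2 probably supplies much of the remaining 5hmC. Ten or twenty Sanger clones won't reliably resolve a few percentage points, so sequence amplicons at days four and eight, adding Tet2 knockdown if they stay flat. If you grow in 2i, try serum/LIF, because 2i suppresses de novo methylation.
3. Enough Tet1 remains at these promoters. The transcript and dot blot are whole-cell measures and may overstate depletion at individual sites. If local 5hmC hasn't fallen, compare Tet1 ChIP-qPCR in knockdown and non-targeting cells at both time points. If it's still bound, you'd need a knockout or degron before ruling out a role.
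4. Tet1 isn't controlling these promoters through methylation. If they're near zero in both samples, there's little signal for a swap to hide in. Tet1 also regulates genes through partners such as Sin3a, so expression can change anyway. Check published Tet1 ChIP-seq to see whether your amplicons cover bound regions.

The flatter colonies could mean early differentiation, which itself lowers Tet1 and 5hmC, or an off-target effect. Tet1 knockout ES cells largely retain pluripotency, so I'd want a second hairpin to reproduce the morphology before attributing it to Tet1.

Start with qPCR on your existing cDNA for the three targets, plus Tet2, Nanog, Oct4, Cdx2 and Gata6. If the targets have moved while the pluripotency and lineage markers hold, measure local 5hmC, then compare rescue with shRNA-resistant wild-type and catalytically dead Tet1. If the markers have shifted too, sample at days two and three to catch effects that precede differentiation.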